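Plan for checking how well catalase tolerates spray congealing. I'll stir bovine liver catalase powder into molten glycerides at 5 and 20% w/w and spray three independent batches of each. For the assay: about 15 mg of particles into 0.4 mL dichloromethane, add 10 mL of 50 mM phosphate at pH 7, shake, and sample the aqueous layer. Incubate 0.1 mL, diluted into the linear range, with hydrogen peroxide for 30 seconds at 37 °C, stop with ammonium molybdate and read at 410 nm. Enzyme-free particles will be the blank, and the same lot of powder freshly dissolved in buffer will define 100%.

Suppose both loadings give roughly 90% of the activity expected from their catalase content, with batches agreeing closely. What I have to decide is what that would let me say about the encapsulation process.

Let's follow the amounts through. Our 15 mg of particles holds 0.75 or 3 mg of catalase powder, giving about 0.075 or 0.3 mg/mL in the buffer, which should dissolve. At a rough few thousand units per milligram, that is hundreds of units per millilitre or more, against only some micromoles of peroxide in a typical assay. Undiluted, we could exhaust the substrate and make damaged enzyme look intact. But we are diluting into the linear range, so that ceiling is dealt with.

Next comes the dichloromethane, which our reference never meets. Roughly a third of the 0.4 mL can dissolve in the buffer, and the rest presents an interface where protein could unfold or become trapped with lipid. Those effects would lower recovery, so they can't plausibly hide processing damage, and together they can have cost only about 10%. A fixed loss at the interface would also hit the low loading four times harder, yet both loadings agree. Lipid haze at 410 nm should be slight after dilution and is covered by the blank.

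We can therefore say that spray congealing under these conditions reproducibly preserves about 90% of the expected catalase activity, with no evident penalty between 5 and 20% loading. That is reasonable for a dry protein briefly heated in lipid. The missing tenth includes any extraction loss, so the process itself may be gentler still.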